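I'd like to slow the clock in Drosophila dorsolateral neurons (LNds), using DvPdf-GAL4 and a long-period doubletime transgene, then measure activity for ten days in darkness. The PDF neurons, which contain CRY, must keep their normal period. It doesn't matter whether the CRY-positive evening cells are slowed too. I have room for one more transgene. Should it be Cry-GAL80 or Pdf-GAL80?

Either choice uses a promoter as a stand-in for a cell population. A transgene needn't act everywhere that the native protein is found, and the cells it misses end up in the wrong category. Soon after a mouse heart attack, for example, a reporter for activated fibroblasts misses most cells containing the activation protein, probably because it lags behind.

For you, the missed cells would be pacemakers that you believed untouched. Slow those, and you could mistake their long rhythm for evidence that LNds set the behavioural period.

Choose Pdf-GAL80, which does block this driver in PDF neurons. One Cry-GAL80 copy removes only the fifth s-LNv and the CRY-positive LNd. It leaves the four PDF-positive small ventrolateral neurons (s-LNvs) expressing, although they contain CRY, and apparently the CRY-negative LNds too. The s-LNvs probably have too much GAL4 for the available repressor. Before recording, image your chosen combination with GFP and PDF staining beside siblings without GAL80. The PDF cell bodies and their dorsal projection should lose GFP while the LNds keep it.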